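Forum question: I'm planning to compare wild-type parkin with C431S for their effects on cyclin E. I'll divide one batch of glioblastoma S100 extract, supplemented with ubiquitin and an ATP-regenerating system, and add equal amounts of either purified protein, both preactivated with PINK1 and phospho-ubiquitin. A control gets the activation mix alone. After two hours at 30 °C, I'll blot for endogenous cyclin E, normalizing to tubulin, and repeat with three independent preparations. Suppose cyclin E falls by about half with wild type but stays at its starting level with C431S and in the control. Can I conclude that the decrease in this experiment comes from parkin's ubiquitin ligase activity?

Let's start with what differs between the tubes. We have one extract, the same ubiquitin and energy supply, and equal amounts of two proteins that differ at the catalytic cysteine. C431S cannot form the thioester that parkin normally uses to transfer ubiquitin, so the comparison targets the activity we care about.

Could cyclin E simply be unstable for two hours, or could PINK1 and phospho-ubiquitin stimulate something already in the extract? Either would lower it in the activation-only control, where it stays at its starting level. Could parkin remove it merely by binding it? We would expect C431S, which retains the binding domains and received the same activation, to do that too. The mutant can trap ubiquitin as an oxyester, but that is only one ubiquitin per parkin in a supplemented extract, and there is no background loss for it to mask.

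We might also imagine a contaminating protease or uneven loading. A protease would have to track with wild type and spare its point mutant across three independent preparations, which is a strained explanation. Tubulin normalization and replication likewise make a consistent twofold loading error implausible.

Now consider what the falling band represents. Cyclin E might be degraded, or it might move into ubiquitinated species higher on the blot. Parkin might modify it directly, or act through another component of the extract. Those distinctions would matter if we were claiming direct ubiquitination or proteasomal degradation, but every one of these routes still begins with parkin's ligase activity, which is all we are asking about.

With that result, the risk of misattributing the effect is small. We can run the experiment as planned and conclude that the decrease in this extract depends on parkin's ubiquitin ligase activity.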